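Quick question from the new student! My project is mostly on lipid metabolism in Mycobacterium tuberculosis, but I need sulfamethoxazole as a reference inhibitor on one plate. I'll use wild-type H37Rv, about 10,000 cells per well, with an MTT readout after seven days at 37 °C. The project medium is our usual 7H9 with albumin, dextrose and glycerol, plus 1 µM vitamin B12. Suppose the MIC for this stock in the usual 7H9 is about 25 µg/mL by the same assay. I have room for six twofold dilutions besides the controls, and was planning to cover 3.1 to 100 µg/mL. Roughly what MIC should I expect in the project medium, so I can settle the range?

It helps to start with what the colour means. MTT reports the reducing activity of the cells in a well, which we use as a stand-in for growth. Your MIC could therefore move because B12 changes the readout, or because it changes how well sulfamethoxazole blocks folate synthesis.

The readout is the easy part. At 1 µM, B12 contributes very little colour, and your drug-free controls will contain it too. The inoculum, incubation and drug stock match the assay that gave 25 µg/mL. B12 does help cells process propionate, which matters in lipid work, but your main carbon sources here are dextrose and glycerol, so a large growth change is unlikely.

The folate connection deserves more thought. Methionine synthase returns methylfolate to the usable folate pool, and cells that cannot do this may become unusually sensitive to sulfonamides. You might therefore expect B12 to protect them. However, H37Rv has two versions of the enzyme. Without added B12 it uses MetE, and with B12 it turns MetE down and uses MetH. Recycling continues in both media, so the strong effect you might see in a strain lacking one enzyme need not apply to yours. B12 also supplies neither folate nor para-aminobenzoate, the compound the drug competes with, so it does not bypass the block.

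Switching enzymes could still shift sensitivity modestly, and MICs commonly vary by one dilution anyway. Your series reaches fourfold above the known value and eightfold below it, which leaves room for that.

Expect an MIC of roughly 25 µg/mL, and keep your planned wells at 3.1, 6.25, 12.5, 25, 50 and 100 µg/mL. I am fairly confident that the endpoint will fall within this range, most likely within one dilution of 25.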